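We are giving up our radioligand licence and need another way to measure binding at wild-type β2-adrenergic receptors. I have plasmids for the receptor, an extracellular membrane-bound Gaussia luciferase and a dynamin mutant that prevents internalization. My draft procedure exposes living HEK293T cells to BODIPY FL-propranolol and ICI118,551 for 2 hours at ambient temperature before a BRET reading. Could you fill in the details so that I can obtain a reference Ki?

This signal reports how many receptors are on the surface as well as what fraction hold tracer. A competition fit assumes that only the fraction changes, yet your dynamin mutant cannot prevent new receptors from appearing. Under your draft conditions, expect low ICI118,551 concentrations to increase BRET before higher ones reduce it, which undermines the fitted IC50. Receptor externalization might be responsible, though this has not been tested. Incubating on ice gives a normal curve.

1. Use about 20 parts receptor plasmid, 1 part luciferase and 5 parts mutant dynamin. Weak receptor expression can make binding undetectable.
2. Combine the cells with 300 nM tracer and the competitor dilutions in HEPES-buffered saline. Reserve wells for tracer alone, no tracer and saturating competitor.
3. Keep the plate on ice for the entire 2 hours. This is the essential change.
4. Add 5 µM native coelenterazine to the unwashed wells and read straight away, dividing the 530 nm emission by the 480 nm emission. The instrument can be at 27 °C.
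5. Deduct the no-tracer ratio and express each value as a percentage of tracer alone, which is only around 0.01–0.03 BRET units.
6. Examine the dilute end for a reproducible excess over 100%. Neither exclude those wells nor mask them with a fixed top.
7. If the curve only descends, fit one site. Expect an IC50 around 10 nM. Convert it with Ki = IC50/(1 + [tracer]/Kd), using a Kd also obtained on ice.
8. Extend the incubation once to confirm that the IC50 holds, and report the temperature, because cooling slows binding and may shift affinity.

The evidence covers just this receptor and competitor, so compare cold and ambient plates when you change either. Use ice if it abolishes a rise. If the rise survives, check for optical interference using cells without the receptor plasmid.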